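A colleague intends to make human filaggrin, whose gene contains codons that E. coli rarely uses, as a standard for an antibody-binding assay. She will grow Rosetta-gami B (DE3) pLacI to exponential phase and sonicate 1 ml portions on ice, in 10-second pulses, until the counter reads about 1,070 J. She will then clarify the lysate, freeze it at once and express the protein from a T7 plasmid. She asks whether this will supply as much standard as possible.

The plan needs changing at the sonicator. About 1,070 J/ml is over-sonication, and freezing that lysate immediately gives up yield. The best filaggrin yield in this strain comes from about 540 J/ml with no further treatment after clarification.

Any portions that do get the higher dose are worth saving. They make more protein after a run-off, although keeping a heat-stressed lysate cold would seem the safer course. She should treat them as follows.

1. Clarify the lysate as usual and move the supernatant to a clean tube.
2. Incubate it at 37°C for 1 hour.
3. Centrifuge it at 12,000 RCF for 10 minutes at 4°C.
4. Draw off the supernatant, aliquot it and freeze it.

The reason for the gain is unsettled. Excess sonication might release mRNA, genomic DNA and debris that the treatment degrades or removes, or the extra spin alone might clear debris and aggregates. Doing both steps covers either possibility. Yield goes up, but whether it returns all the way is an open question.

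She should not choose her preparation with a convenient fluorescent reporter. In Rosetta-gami extract, sfGFP benefits from run-off at low, moderate and high energy, so it would point her toward a step that filaggrin does not need at 540 J/ml.

If she later moves to another human gene, she should test that protein itself. She can prepare lysates at both energies and divide each into a directly frozen portion, a spin-only portion and a full run-off portion. A benefit at both energies justifies routine use, and no benefit means leaving it out. If spinning does equally well, the incubation can go. A benefit only at high energy justifies that combination only if it repeatedly beats the moderate extract.

For the filaggrin standard, she should sonicate to 540 J/ml and freeze directly, reserving run-off for overdosed portions.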